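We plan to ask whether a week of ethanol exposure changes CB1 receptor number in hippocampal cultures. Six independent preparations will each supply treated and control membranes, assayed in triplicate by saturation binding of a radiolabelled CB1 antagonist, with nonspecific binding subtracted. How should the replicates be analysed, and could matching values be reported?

One ligand at saturating concentrations recalls tests that hide defects, as when weakened Borrelia match their parent in immunodeficient mice, probably by reaching a ceiling. Such masking needs an output that a fraction of the system can fill. That is probably why the agonist WIN55,212-2 can inhibit transmission normally despite impaired CB1, although evidence is mixed and functional studies should check with 2-AG and THC.

Antagonist binding has no amplifying step. Each site holds one molecule, so halving the sites halves maximal binding. Analyse as usual: average the triplicates, fit maximal binding per milligram of protein, and compare the six pairs. Report the difference in receptor number with its confidence interval.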